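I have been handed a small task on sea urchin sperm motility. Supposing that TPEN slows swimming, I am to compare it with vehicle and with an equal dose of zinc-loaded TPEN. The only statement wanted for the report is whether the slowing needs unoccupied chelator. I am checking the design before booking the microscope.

I would worry if I had to attribute the slowing to zinc. TPEN also captures copper, which oxygen traps as Cu(II) in aerated, zinc-free buffer, and zinc loading blocks that capture too. Naming the metal would call for free and copper-loaded PSP-2.

But my question concerns only occupancy, and the answer stands whichever metal free TPEN takes. I will run the three groups with matched solvent and timing, checking viability. If free TPEN slows the sperm and loaded TPEN does not, I will report that the effect requires unoccupied chelator.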